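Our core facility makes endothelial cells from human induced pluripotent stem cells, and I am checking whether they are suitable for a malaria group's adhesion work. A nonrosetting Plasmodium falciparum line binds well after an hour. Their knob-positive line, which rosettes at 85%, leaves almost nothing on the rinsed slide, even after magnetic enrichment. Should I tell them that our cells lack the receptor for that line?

That conclusion would be premature, because the parasites may barely have touched your cells. Rosette partners probably screen mature infected cells, and after enrichment the infected cells stick to one another instead.

Ask for synchronized, unpurified rings, which can settle before they begin to rosette. Prepare them at 5% parasitemia and 1% hematocrit in your endothelial medium, omitting any heparin supplement because it can block binding. Put 500 µL in each well of an eight-well slide and incubate overnight at 37°C in 5% CO₂. Confirm by smear that they become pigmented trophozoites in your medium.

Any attachment will be fragile, so replace the rinse. Detach the chambers and prop the slide upside down in warm, bicarbonate-free RPMI, pH 7.2, for 30 minutes while free cells drop off. Fix with 2% glutaraldehyde for an hour, stain with Giemsa and count at least ten fields chosen beforehand.

Success elsewhere has been uneven and may not extend to your material. Check by running both starting stages, a nonbinding line and immortalized brain endothelium alongside, and immunostain bound cells for the rosetting variant.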